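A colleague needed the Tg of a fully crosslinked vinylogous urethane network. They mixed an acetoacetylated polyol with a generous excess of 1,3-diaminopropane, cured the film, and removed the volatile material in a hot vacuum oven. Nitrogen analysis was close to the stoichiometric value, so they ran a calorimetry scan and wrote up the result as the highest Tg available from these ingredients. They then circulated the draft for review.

Adding plenty of diamine and stripping off the remainder assumes that every dangling amine eventually leaves or becomes a crosslink, and that assumption is unsafe with this diamine. It works for longer spacers, where transamination releases the surplus and Tg levels off. A dangling diaminopropane can instead fold back onto its enamine to make a six-membered aminal. This ring appears to persist in the oven, tying up a site that could have linked two chains. The reported Tg probably lies on the falling side of a peak.

The nitrogen result cannot support the claim of full crosslinking, because it counts rings and bridges alike.

The most useful revision is a feed series. Prepare films at 1.0 and 1.2 amine groups per acetoacetate, add several ratios up to 2.5, and process them exactly like the original. Include a long diamine as a control, and compare swelling or rubbery modulus along with Tg. Report the maximum with its feed ratio and transition width. If Tg does decline, describe cyclization as the probable cause, since support for it is indirect and limited to one polymer.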